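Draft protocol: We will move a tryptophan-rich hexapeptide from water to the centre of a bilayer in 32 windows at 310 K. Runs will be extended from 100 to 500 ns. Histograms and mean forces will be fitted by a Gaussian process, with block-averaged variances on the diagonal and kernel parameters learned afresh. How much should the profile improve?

Comments: The draft treats one model component as known and fits around it. Anything that component misses gets pushed into the fitted ones. In neutron reflection, requiring identical film structure across isotopic mixtures can similarly distort a fitted layer, possibly because deuterium alters assembly.

Here the component is the noise. Longer runs reduce sampling variances but leave kernel mismatch in place, so the fit gets less allowance for a discrepancy that persists. The length scale can collapse, and five times the computing could buy a rougher, less accurate profile.

The noise has to cover mismatch too, and should be inferred with the kernel. Please revise as follows:

1. Put one unknown variance on the diagonal for histogram values and another for forces.
2. Give all four parameters broad log-scale priors, permitting noise well above the block estimates.
3. Sample four chains, each with 500 warmup steps and 1,000 draws.
4. Confirm convergence and average the predicted profiles.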